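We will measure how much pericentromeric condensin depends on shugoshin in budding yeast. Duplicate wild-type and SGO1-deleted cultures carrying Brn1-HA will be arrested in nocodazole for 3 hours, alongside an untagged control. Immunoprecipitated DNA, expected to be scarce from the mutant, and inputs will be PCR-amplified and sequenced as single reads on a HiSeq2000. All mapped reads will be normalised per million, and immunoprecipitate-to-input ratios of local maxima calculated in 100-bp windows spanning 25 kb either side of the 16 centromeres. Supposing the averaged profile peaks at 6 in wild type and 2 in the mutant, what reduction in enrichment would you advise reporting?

The scarce mutant DNA makes PCR duplicates worth considering, since you are keeping all reads and taking local maxima. Random duplication adds noise without changing expected coverage, but maxima turn noise into an upward bias. To explain much of a threefold difference, though, the library would need to be very sparse, with only a few independent fragments per window. Even tens of picograms contain many millions of fragments against a 12 Mb genome, so I expect a modest effect, tending to understate the loss. Check library complexity and confirm that window means agree. I wouldn't automatically remove duplicates, because single reads often share start positions legitimately at strong yeast peaks.

Per-million scaling also makes the measurement relative to the rest of each library. That suits a question about enrichment, although an absolute occupancy claim would need a spike-in.

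I would report a threefold reduction in peak pericentromeric Brn1 enrichment, from 6 to 2, or about 67%. If you also quote the loss of enrichment above background, label it separately: it is 80% for a baseline of 1, which you should check against the flanks and untagged profile.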